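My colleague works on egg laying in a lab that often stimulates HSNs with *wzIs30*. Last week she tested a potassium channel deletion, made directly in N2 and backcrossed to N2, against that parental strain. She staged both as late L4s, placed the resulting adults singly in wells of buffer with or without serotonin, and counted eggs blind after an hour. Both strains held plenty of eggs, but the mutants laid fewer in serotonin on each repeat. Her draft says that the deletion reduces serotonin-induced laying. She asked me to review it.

Her comparison is sound, and the sentence can stay.

The concern in this lab's light-stimulation experiments is that homozygous *wzIs30* disturbs HSN development in some worms. A mutant may be more vulnerable than wild type, so even matched controls can mislead. For those experiments, one mates transgene-homozygous males to otherwise identical nontransgenic hermaphrodites, assays the heterozygous daughters and inspects their HSNs.

Her animals are N2 and a deletion made in N2. Neither contains the transgene, and her stimulus was a chemical in the buffer. There is no transgene dose to reduce, so the self-fertilizing stocks were the right animals to use.

She should finish as usual by plotting eggs per animal for each strain in buffer and in serotonin, including zeros. She should then compare the serotonin-induced increase between strains, accounting for assay day, and report the fraction that laid nothing. Restoring the gene would help tie the effect to the deletion. Her wording rightly claims a reduced response without specifying the cell in which the channel acts.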